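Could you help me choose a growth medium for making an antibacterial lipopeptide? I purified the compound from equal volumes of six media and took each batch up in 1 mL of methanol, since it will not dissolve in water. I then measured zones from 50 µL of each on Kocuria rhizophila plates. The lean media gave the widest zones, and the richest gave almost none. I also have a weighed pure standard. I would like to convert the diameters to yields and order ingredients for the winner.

You need dilutions of every batch before you can rank yields. The zone from a hydrophobic peptide can widen, peak and then disappear as the amount increases, with about a tenfold excess over the best dose being enough to erase it. Your rich medium could therefore have produced either very little or the most. Support for this effect is thin and its cause is unknown, but you can test for it directly.

1. Map the standard at 0.05, 0.5, 5, 50 and 100 µg per well. Hold the volume at 50 µL, giving 0.001 to 2 mg/mL, and add a methanol-only well.

2. Fill in doubling steps around the widest zone and between the last active dose and any blank above it. Allow every well space for that widest zone, with some to spare.

3. Plot the whole response, zeros included, and mark the lowest active, best and highest active doses. Fit squared zone width against log dose on the ascending portion alone.

4. Test each batch neat and diluted 10-, 100- and 1,000-fold in methanol, with replicates and standards. If dilution enlarges the zone, the neat reading cannot be converted with your fit.

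5. Rerun any blank neat sample beside its own active dilution. A zone from just the dilution shows that the batch is active and the lawn responsive.

6. For each batch, find at least two twofold dilutions within the fitted range whose zones shrink as you dilute. Read off their masses. Total yield in µg is mass per well × dilution factor × 20, and the estimates should agree.

7. Should you find a decline, check for deposits in the wells and read all concentrations of a broth series. Inhibition persisting at the top would hint at an agar delivery problem without proving it.

Choose the medium using the yields from step 6.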